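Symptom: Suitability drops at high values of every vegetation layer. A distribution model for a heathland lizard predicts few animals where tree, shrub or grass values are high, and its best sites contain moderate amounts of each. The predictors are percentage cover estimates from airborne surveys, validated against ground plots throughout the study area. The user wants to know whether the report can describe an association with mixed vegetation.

Most people would first read the curves as responses to actual cover, and here that is correct. That reading becomes unsafe with consensus layers, which merge several classified maps. Disagreement among those maps spreads scores across classes, so badly mapped sites can pass for mixed habitat. These predictors, however, are cover percentages checked on the ground, and a pixel with no dominant class really does hold a mixture. No check of map agreement is needed. Complete the normal model evaluation and report that the lizard is associated with mixed vegetation at the scale mapped.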